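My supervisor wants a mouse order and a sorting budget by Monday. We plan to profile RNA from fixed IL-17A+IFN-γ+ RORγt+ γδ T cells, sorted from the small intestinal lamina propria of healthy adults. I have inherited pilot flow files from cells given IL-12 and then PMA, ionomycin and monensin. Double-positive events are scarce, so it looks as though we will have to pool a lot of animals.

Those counts reflect what the stimulus drew out. IL-12 elicits fewer double producers here than IL-23, so I risk ordering too many mice. Skipping priming would leave almost none.

I will redo the pilot at 37°C with 40 ng/mL mouse IL-23 for 3 hours without monensin, then add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop for 3.5 hours before staining. Because the advantage is thinly documented, I will keep a paired IL-12 well at 20 ng/mL. Dividing the cells needed by the double producers recovered per mouse gives my order.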